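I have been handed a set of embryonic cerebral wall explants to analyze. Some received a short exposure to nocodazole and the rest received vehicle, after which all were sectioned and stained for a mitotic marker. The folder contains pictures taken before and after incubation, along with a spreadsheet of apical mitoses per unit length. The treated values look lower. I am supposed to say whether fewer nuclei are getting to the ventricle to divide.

Before I blame the numerator, I should think about the denominator. Progenitors need microtubules to stay tall and slender. Without them the wall gets thinner and the endfeet widen, so the same cells occupy more surface. A brief exposure can stretch that surface about 1.2–1.3-fold, which would cost me around a fifth of the density with no mitoses lost. Equal-sized counting boxes would never reveal it. Labs do not all find the same thing, so I need to check these particular explants.

First, I will pick landmarks visible in both pictures of each explant and trace the curved apical edge between them, in the direction of sectioning. Dividing final length by starting length gives me a ratio.

Next, I will divide the treated ratio by the vehicle ratio to get the expansion factor, s. This removes whatever incubation alone does. If the pictures are unusable, I can take treated length over control length between matching anatomical landmarks in fixed littermates.

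Then comes the step that matters most. For each treated explant, corrected density = s × 100 × count / traced length in μm. Counting every apical mitosis from one landmark to the other would do the same job.

I want separate evidence of spreading too, so I will look for a thinner wall or larger ZO-1 outlines en face. Mean endfoot area will also tell me whether the tissue widened perpendicular to my sections. If it spread equally both ways, sections of fixed thickness need s², which might turn the deficit into an excess.

My summary will list raw density, s and corrected density, with the error in s carried into the final interval. Only the remaining difference deserves a biological explanation. A shortfall would fit impaired apical migration, but the drug can also hold cells in mitosis, so I would need live tracking to count failed arrivals.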